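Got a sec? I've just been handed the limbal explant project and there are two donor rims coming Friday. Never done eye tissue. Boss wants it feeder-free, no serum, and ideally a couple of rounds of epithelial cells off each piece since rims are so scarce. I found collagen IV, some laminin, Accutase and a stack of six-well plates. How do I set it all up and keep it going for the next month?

I'd grow explants on collagen IV and move each piece to a freshly coated well after its first outgrowth. Order medium today, such as supplemented keratinocyte SFM or CnT-Prime, plus Y-27632, and check whether pituitary extract is acceptable.

On Thursday, coat wells at about 5 µg/cm² overnight at 4°C. Laminin is a good alternative if it's 511, 521 or 332.

On Friday, rinse the rims in antibiotic PBS, scrape off the endothelium and iris remnants, and trim away conjunctiva and excess sclera. Keep the roughly 2 mm band where clear cornea meets white, and cut each rim into about twelve pieces. Place two or three per well, epithelium up, keeping donors separate. Let them stick for five to ten minutes, then barely cover with medium, since floaters won't grow. Top up gently over the next two days to 1.5 mL, then feed three times weekly.

Expect cobblestone outgrowth within a week, though long-stored rims can be slower. At about two weeks, transfer the explants, then lift the outgrowth with Accutase for 10 to 15 minutes. Freeze some and replate the rest on fresh coating at 10,000 cells per cm² with 10 µM Y-27632. If you ever reuse a harvested well, recoat it as a precaution and check that cells spread, since the enzyme may remove coating and there's no serum to supply attachment proteins.

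Two rounds in a month is realistic. Retire pieces that produce spindly fibroblasts, and stain each round for p63 and keratin 12 to compare progenitor content and differentiation.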